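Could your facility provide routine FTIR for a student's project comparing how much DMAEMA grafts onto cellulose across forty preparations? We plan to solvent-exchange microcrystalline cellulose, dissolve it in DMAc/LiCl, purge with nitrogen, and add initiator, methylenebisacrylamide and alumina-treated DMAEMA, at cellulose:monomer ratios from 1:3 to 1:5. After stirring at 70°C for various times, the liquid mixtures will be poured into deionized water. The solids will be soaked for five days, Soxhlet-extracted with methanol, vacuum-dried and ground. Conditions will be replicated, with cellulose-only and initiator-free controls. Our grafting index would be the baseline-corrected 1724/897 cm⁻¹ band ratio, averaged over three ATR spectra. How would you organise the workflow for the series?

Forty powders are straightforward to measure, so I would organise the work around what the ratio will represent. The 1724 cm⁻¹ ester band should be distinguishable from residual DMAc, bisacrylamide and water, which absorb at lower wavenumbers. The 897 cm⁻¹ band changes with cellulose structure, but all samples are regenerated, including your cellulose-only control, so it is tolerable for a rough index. The ester band, however, counts all poly(DMAEMA), attached or not. What unattached material could survive your washing? Monomer and linear chains should largely dissolve, but methylenebisacrylamide can tie the polymer into insoluble microgel particles, even in a mixture that still pours. Water would regenerate cellulose around them, and Soxhlet extraction cannot dissolve a network. With three to five monomers per sugar unit, they could supply most of the ester signal and rise with feed and time just as grafts would. Neither control would show this, since neither should contain polymer.

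The crosslinker is part of the reaction you want to measure, so the particles have to be removed physically. The opportunity comes before water is added, while they are suspended and the cellulose is still dissolved.

For all forty, I would dilute the mixture about fivefold with dry DMAc/LiCl, centrifuge, filter through a fine sinter, and precipitate only the clear filtrate for washing and ATR. Check the separation on the first samples: the filtrate should be free of particles under the microscope, and the washed pellet should show ester without the 897 cm⁻¹ band. Report the soluble fraction's ratio as a relative index, since some fine gel may remain.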